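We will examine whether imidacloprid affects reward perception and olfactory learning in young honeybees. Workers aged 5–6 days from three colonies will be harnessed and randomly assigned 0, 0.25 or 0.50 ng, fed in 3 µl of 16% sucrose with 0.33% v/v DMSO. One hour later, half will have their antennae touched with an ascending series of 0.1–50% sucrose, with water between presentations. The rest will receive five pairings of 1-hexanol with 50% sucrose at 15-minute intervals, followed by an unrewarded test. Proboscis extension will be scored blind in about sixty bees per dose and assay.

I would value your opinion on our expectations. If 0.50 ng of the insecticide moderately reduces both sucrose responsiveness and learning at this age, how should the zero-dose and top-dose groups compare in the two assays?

I picture myself as a young worker, harnessed and swallowing 3 µl of syrup. Over the next hour, imidacloprid passes from my gut to nicotinic receptors in my brain. Could that meal leave me too full to respond? It holds only about half a milligram of sugar, and my control sisters get the same sugar and DMSO, so it should neither satiate me nor separate our groups.

Now my antennae are touched. Weak sucrose no longer moves me, although 50% usually does. If I am trained instead, my five pairings take another hour. Could the drug wear off first? I would have to clear most of it in roughly two hours, but elimination takes several, and some metabolites remain active. I should still be affected when tested.

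I therefore expect the 0.50 ng bees to start responding at higher sucrose concentrations and to respond to fewer of them, giving lower gustatory scores than zero-dose bees, with the gap narrowing near 50%. In conditioning, both groups should start near zero, but dosed bees should improve more slowly, and fewer should extend to hexanol in the unrewarded test. Some of that learning deficit may follow from the reward feeling weaker.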